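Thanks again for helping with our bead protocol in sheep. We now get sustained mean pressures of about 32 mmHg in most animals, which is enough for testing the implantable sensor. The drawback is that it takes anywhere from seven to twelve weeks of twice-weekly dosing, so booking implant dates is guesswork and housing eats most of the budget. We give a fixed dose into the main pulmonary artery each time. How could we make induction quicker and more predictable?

Switch from a fixed dose to dosing against each sheep's pressure response. Animals differ in vascular reserve, so your slow ones are probably being underdosed.

Give a quarter of your usual dose at a time, waiting three to five minutes between portions. As a starting rule, stop when mean pulmonary pressure is 10 mmHg above that day's baseline or reaches 40, initially capping the total at twice your current dose. Stop sooner if systemic pressure or cardiac output falls about 15%, right atrial pressure climbs sharply, or saturation drops below 90%. Keep the beads agitated, since settling makes identical doses deliver different amounts.

If progress is still slow after two weeks, move to three sessions weekly, using an indwelling catheter in standing animals. Pilot this in three sheep, with any necessary protocol amendment. I'd aim for five to seven weeks, as the right ventricle still needs time to adapt. Should that fall short, occluding the left pulmonary artery first reduces the bed you must embolize, provided the altered flow suits your sensor.

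For scheduling, check whether predose pressure at week three predicted the finish in your existing records. Start sheep in small batches, book fixed implant days, and fill each with whichever animals have held target pressure for a week or two without beads.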